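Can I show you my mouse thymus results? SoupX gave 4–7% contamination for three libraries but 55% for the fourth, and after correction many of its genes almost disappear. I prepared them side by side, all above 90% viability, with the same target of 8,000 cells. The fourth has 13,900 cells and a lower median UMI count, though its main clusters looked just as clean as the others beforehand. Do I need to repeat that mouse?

I wouldn't repeat it yet. Getting 13,900 cells from a target of 8,000, with lower median UMIs, suggests empty droplets were called as cells. Those are nearly pure soup, so they can inflate SoupX's estimate, which then strips counts from real cells. True 55% contamination should have visibly blurred your markers.

Compare the four barcode rank plots and log UMI histograms. If the fourth's calls extend past the knee and form a separate low peak, rerun Cell Ranger with --force-cells=9600, about 20% above target. Raise that if the low peak vanishes, since you may be losing real cells. Then remove barcodes below the trough between the peaks, unless they have markers of their own, because small double-positive thymocytes also have little RNA. Recluster and rerun SoupX from the uncorrected counts and full raw matrix. If overcalling was the cause, the estimate should fall near the others and hold steady at nearby cell counts.

If there is one clean knee near 13,900, you probably loaded more cells and got fewer reads each, so keep them and check doublets. The automatic estimate may simply have failed, as it can in thymus, where the soup resembles the dominant cells. Look for a second peak near 5% in the autoEstCont plot, and try setContaminationFraction at 0.06.

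The quickest independent check is uncorrected Cd8b1, Rag1 and Dntt in B cells, as a fraction of their UMIs. If levels resemble the other libraries, keep the mouse. If they're many times higher, try CellBender, and repeat only if markers stay smeared across lineages.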